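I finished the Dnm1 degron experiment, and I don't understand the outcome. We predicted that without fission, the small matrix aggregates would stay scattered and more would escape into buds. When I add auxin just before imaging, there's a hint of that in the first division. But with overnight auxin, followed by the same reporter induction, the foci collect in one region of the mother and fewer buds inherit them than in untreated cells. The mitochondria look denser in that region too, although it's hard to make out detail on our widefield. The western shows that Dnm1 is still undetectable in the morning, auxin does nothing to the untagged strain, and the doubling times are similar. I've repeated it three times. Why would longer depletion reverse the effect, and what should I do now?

Overnight depletion has most likely produced mitochondrial nets, which concentrate matrix aggregates and can mask or reverse the effect of losing fission. Just after auxin addition, fission stops but the tubules are still spread out. Over several generations, unopposed fusion builds a net that holds aggregates in the mother. That fits your dense region and leaves your prediction plausible for acute loss. Your controls argue against Dnm1 recovery, auxin toxicity and slow growth.

Two other possibilities are that buds simply receive less mitochondrial material, or that long depletion changes reporter levels or import, giving fewer, larger foci. I would separate them in this order.

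1. Reanalyse your existing images. Measure the bud's share of aggregate signal against its share of mitochondrial signal, at matched bud sizes. If both fall together, reduced mitochondrial inheritance may contribute. This ratio can't correct for nets, because aggregates are unevenly distributed. Compare at matched starting focus counts too, as fewer foci means fewer chances to inherit one.

2. Run a depletion series of roughly 0, 1, 2, 4 and 8 hours plus overnight, keeping induction time and culture density constant. Include an independent matrix marker and a dnm1 deletion, which should resemble the overnight sample. Retention should rise as nets form. Blot for the reporter to check its level and processing.

3. Resolve the dense region with confocal or Airyscan stacks, or deconvolve widefield stacks taken at 0.2 µm steps. Check that it is a net, and whether it holds one merged aggregate or several trapped ones.

4. Make the main test dnm1Δ fzo1Δ, which lacks fission but stays tubular, or deplete both proteins together. Start building it now, deleting DNM1 first because losing fusion first causes mtDNA loss. Confirm tubules and mtDNA. Slower clustering and more bud inheritance than wild type would support your prediction, though fusion is also missing, so this can't isolate fission.

5. If some clustering remains, add dnm1Δ mgm1Δ. It is also tubular but is thought to have a discontinuous matrix, so expect even less clustering if aggregates meet through the matrix. Interpret it cautiously, since Mgm1 also shapes cristae.

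Washing out the auxin is a useful shortcut while you build those strains. See whether unmerged foci disperse as Dnm1 returns and the net opens.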